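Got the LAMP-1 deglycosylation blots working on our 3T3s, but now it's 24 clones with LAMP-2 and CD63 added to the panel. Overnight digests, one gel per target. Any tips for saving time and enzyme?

Do one digest per clone and split it across all three gels, then cut the incubation to 1 to 2 hours at 37 °C, which is usually plenty for denatured lysate.

Check the two new antibodies first. Many CD63 antibodies only recognize unreduced protein, and the standard denaturing buffer contains DTT. If yours is one of them, denature in 0.5% SDS alone and add reducer afterward to just the LAMP portions. Should the LAMPs digest incompletely that way, give CD63 its own reaction.

For LAMP-2, rat clone GL2A7 can lose its signal after PNGase F, possibly because its epitope depends on the glycans. That may not hold in your hands, so check during the titration below. If the digested lane is blank while the mock is normal and LAMP-1 shifts, switch to an antibody validated on deglycosylated LAMP-2.

I'd set it up like this:

- Titrate on parental lysate. Try 500, 125 and 50 NEB units of PNGase F per 40 µg, for 2 hours and overnight (other suppliers' units differ). Use twice the lowest dose that fully collapses all three targets to visible core bands. Overnight may win if enzyme is tighter than time.
- Grow clones to similar confluence, lyse in the wells and adjust everything to about 2 mg/mL so you can use a multichannel.
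- Digest 40 µg per clone in PCR strips with a heated lid, enough for three lanes of 10 to 12 µg.
- Make one master mix of buffer, NP-40 and enzyme with 10% extra, and add it to cooled samples. Keep NP-40 at 1% final, since SDS otherwise inhibits the enzyme.
- Use 26-well midi gels, which fit 24 clones, a ladder and a parental control. Normalize to a total protein stain to avoid reprobing.

To save a gel, pair CD63 with one LAMP, as the cores run near 25 and 40 to 45 kDa respectively, provided both antibodies tolerate the same sample buffer. The two LAMPs overlap, so combining them takes different host species and two-color detection.

If you're only screening for expression or knockout, skip digestion altogether. For glycosylation differences, run all 24 undigested first, then digest the interesting clones and run them beside their mocks. Freeze spare lysate so a failed blot doesn't mean regrowing anything.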